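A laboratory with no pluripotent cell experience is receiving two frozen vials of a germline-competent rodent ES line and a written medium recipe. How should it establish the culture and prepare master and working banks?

Thaw one vial, expand it under exactly the supplier's conditions and freeze a master bank within about three passages. Keep the second in liquid nitrogen as insurance.

Before thawing, confirm the species, passage number and feeder requirements, and ask for reagent sources and photographs of healthy cultures. Mouse lines often grow on gelatin in 2i/LIF, whereas rat lines usually need feeders and attach loosely. Buy ready-made medium and inactivated feeders if they match the recipe, and practise on an expendable line. Homemade medium is cheaper later, once tested side by side.

For a rat line in 2i, use the sender's source of CHIR99021, since another of similar stated purity can increase aneuploidy while growth looks normal. Before banking in a different source, compare karyotypes of split cultures after at least three passages in each.

- Plate any feeders a day ahead. Thaw quickly at 37°C, dilute into 10 ml of warm medium, spin at 200 to 300 g for five minutes and seed about a million cells into a T25 or 6 cm dish. Incubate at 37°C in 5% CO2.
- Feed daily without antibiotics, saving any floating rat colonies. Split with Accutase every two to three days at about 1:3 to 1:6, before colonies merge or darken, because overgrowth encourages differentiation.
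- Freeze 10 to 15 master vials at about a million cells each in freezing medium containing 10% DMSO. Cool at 1°C per minute to minus 80°C, then move them to liquid nitrogen the next day, ideally in two tanks.
- Thaw one master vial to test recovery, sterility, mycoplasma, identity and Oct4 or Nanog expression. Have at least 20 spreads counted, looking for 70 to 80% or more normal (40 chromosomes for mouse, 42 for rat) and no recurring abnormality.
- Expand that culture into 20 to 30 working vials, then repeat the mycoplasma and chromosome checks. Return to a fresh vial after about ten passages.

If the first thaw struggles, review it with the supplier before touching the second. Only breeding from chimeras proves that your bank remains germline competent, so arrange a trial injection before any large project.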